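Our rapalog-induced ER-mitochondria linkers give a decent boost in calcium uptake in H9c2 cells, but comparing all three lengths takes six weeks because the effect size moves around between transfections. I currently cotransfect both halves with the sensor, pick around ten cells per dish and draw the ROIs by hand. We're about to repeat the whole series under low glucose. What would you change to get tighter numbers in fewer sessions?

Your biggest gain will come from fixing the expression of the two halves, since their amount and ratio probably change with every transfection. Put both in one vector and make a lentiviral pool for each length, starting from a single sensor-expressing population and sorting through the same narrow gate. With a 2A design, put the mitochondrial half first so the ER tail anchor keeps its free C terminus, and check cleavage by blot. This costs about four to six weeks, so if low glucose is your last series, I'd stay transient, use one large DNA premix per length and accept only cells within a preset brightness window for both halves.

Either way, run all three lengths, with rapalog and vehicle, in both glucose conditions at every session. Two eight-well chambers will hold that, and day-to-day variation then largely drops out of the comparison. Include normal glucose again, because comparing against the old series would confound glucose with batch. Rotate the well order, and keep confluence, temperature and rapalog timing fixed.

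Stop picking cells, too. A 20x objective at about one frame per second should capture dozens per field in a stable pool, and whole-cell ROIs are fine for a targeted sensor. Segment a baseline average with Cellpose or a Fiji threshold macro, and apply the same exclusion rules throughout. Use a submaximal agonist dose, since a saturated sensor hides differences between lengths.

Before cloning anything, plot response against linker brightness in your existing recordings. A clear relationship supports expression as the culprit. If the vehicle responses wander just as much, look at the cells and stimulus first, as H9c2 cells drift with passage and after reaching confluence. Equally bright linkers may still differ in targeting or in where they leave the mitochondria, so check both once at high magnification before reading a difference as spacing.

Plan on about four sessions, analysing well means with day as a block. Also check the cytosolic response once in each medium, because low glucose can reduce ER calcium loading and make a working linker look weaker.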